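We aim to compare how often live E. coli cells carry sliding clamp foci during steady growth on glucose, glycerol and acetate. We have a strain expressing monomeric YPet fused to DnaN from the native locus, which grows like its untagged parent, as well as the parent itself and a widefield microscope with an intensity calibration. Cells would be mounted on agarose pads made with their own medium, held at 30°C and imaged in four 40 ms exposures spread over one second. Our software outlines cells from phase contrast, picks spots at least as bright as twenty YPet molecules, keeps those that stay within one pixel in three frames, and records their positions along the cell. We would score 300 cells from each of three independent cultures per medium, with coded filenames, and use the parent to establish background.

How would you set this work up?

The twenty-molecule cutoff was the first thing I questioned, because cells in poorer media may contain less DnaN, and a fixed threshold could turn dimmer foci into apparently absent ones. However, clamps are dimers and accumulate on new DNA behind the fork, so an active replication site should usually hold several dozen YPet molecules. Your cutoff amounts to only ten clamps. Glucose cells may share their pool among more forks, but they are also larger and should have more protein to share. You could miss brief periods around initiation and termination, though I doubt that would overturn the comparison.

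The requirement to stay within one pixel also seems reasonable. Loaded clamps persist far longer than a second and the chromosome moves little in that time, while free clamps blur during a 40 ms exposure. A much longer series would lose real foci through movement and bleaching, and a single frame would admit more noise. A total exposure of 160 ms should spend little of the available fluorescence, and accepting three frames out of four allows for one poor detection.

On the pad, cells could eventually run short of oxygen, which would matter most on acetate. That is chiefly a risk for crowded or long-sealed preparations, whereas yours are brief observations on matching medium at controlled temperature. The parent accounts for autofluorescence, and the monomeric tag and normal growth make aggregation or serious loss of function unlikely. Sister forks may merge into one spot, but that does not change whether a cell has a focus.

I would set it up just as you describe. Compare the fraction of cells with at least one focus, treating the three cultures per medium as the replicates. I would expect it to be highest on glucose and lowest on acetate, where more of the cell cycle passes without replication.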